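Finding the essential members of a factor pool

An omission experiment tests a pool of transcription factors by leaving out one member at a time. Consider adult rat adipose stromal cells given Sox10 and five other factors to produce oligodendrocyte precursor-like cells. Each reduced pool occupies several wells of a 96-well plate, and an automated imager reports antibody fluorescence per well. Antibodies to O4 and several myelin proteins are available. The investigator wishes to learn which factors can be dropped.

The readout must fall when a necessary partner is removed. O4 may not, because any pool retaining Sox10 can induce both O4 and cell division without full conversion. An essential factor could then appear dispensable. MBP, MOG, CNPase and O1 are also unsuitable, being detectable before treatment.

Use myelin-associated glycoprotein (MAG). Although normally a late marker, it emerges early here and is missing from the starting population.

Include the complete pool, Sox10 alone and empty vector. Sustain transgene expression in serum-free medium with EGF, bFGF and PDGF-AA. Fix plates at about four and six weeks, since converted cells only begin to appear in weeks three to four. Stain for MAG and nuclei, taking the threshold from empty-vector wells.

Replace well fluorescence with cell-by-cell classification across the entire well. Calculate 100 × small-bodied, branched, MAG-positive cells / intact nuclei. An omission that lowers this score toward Sox10 alone identifies a needed partner.

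These criteria rest on one laboratory's qualitative comparisons, so inspect the classified images. Check myelin protein zero and periaxin too, because Schwann cells also express MAG.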